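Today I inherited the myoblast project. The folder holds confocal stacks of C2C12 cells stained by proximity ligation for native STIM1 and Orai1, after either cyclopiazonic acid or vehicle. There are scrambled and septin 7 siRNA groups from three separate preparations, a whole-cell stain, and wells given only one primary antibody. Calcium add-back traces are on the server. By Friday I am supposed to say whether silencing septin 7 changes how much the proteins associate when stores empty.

My instinct is to count dots, but emptying the stores packs these proteins into small junctions. The dots could grow without becoming more numerous, perhaps because neighbouring amplification products merge, though that explanation is untested. An unchanged count would not tell me that association was unchanged.

I can't assume area will win either. Some labs get clear increases in count, and nobody has established why others don't. I'll start with just the scrambled cells, compare count, area and intensity between drug and vehicle, and write down the most reproducible discriminator as my primary readout. The septin files stay closed until then.

Before measuring, I need to confirm that the wells in each preparation were handled together and amplified equally long, since that also affects size. The images must be unsaturated, with several pixels spanning the smallest dot. I'll select planes by one rule throughout, as projecting could join dots from different depths.

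I'll trace cells from the whole-cell stain and subtract background. Each preparation gets one threshold, taken from its single-antibody wells and checked to retain resting dots. Letting the software choose for every image would make the areas incomparable.

Next comes Analyze Particles in Fiji, cell by cell. A lower size limit will exclude noise. I want no watershed, circularity filter or tight upper limit, because those would break up or remove any enlarged dots. These settings are only sensible starting points.

I'll export count, total area and integrated intensity, then divide total area by count for mean dot area in µm². Cells with no dots get a missing value for that mean.

Then I'll calculate the change from vehicle to drug within each siRNA group and compare those changes across preparations. I'll nudge the threshold both ways, see whether intensity agrees with area, and compare the answer with the add-back traces. Support for area is thin, so my own controls will set the expected effect size, and I'll describe it as a proximity index without converting it to numbers of complexes.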